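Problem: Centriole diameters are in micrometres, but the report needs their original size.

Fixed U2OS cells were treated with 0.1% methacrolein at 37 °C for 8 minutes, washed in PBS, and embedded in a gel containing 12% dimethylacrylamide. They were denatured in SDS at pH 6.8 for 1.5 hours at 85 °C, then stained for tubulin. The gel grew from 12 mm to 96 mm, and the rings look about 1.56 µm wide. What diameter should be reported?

Divide the ring diameter by the gel's expansion factor in the usual way, which gives about 195 nm.

That conversion becomes misleading when cells sit in methacrolein well beyond 7–10 minutes. Dense structures then swell less than the gel, and after hours of treatment centrioles may enlarge only about fivefold in an eightfold gel. These cells had 8 minutes and were washed before embedding, so that cause is absent.

1. Confirm that the final gel width was taken in the state used for imaging, after staining and re-expansion. Gels shrink in salt-containing buffers.
2. Calculate the gel factor as final width divided by starting width. Here, 96 mm / 12 mm = 8.0.
3. Check that the image scale corresponds to the objective and zoom used, and that the software has not already applied an expansion correction.
4. Select about 20 centrioles seen end-on, with continuous tubulin staining. Tilted barrels look elliptical and are harder to size.
5. Measure each at the same position along its length. Use one definition throughout, such as the distance between intensity peaks on opposite walls.
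6. Divide every diameter by 8.0. If the mean remains 1,560 nm, the native estimate is 1,560 / 8.0 = 195 nm. Use a separately measured factor for any additional gel.
7. Make the routine comparison with an independent diameter for the same marker. This estimate is in line with a tubulin ring a little under 200 nm across.
8. Report the mean, its spread, the numbers of centrioles and gels, and the gel factor. Include the marker and preparation conditions so that others can compare their values with yours.

The existing preparation is suitable for this measurement. There is no reason to repeat the anchoring or apply an extra correction.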